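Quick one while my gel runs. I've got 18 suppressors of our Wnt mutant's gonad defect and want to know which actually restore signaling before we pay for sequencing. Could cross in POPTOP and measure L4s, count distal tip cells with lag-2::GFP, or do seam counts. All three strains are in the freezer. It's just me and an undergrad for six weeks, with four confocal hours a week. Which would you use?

I'd count distal tip cells with lag-2::GFP. Assuming your mutant loses them, this tests the Wnt-dependent decision behind the defect, and an undergrad can score it on a fluorescence dissecting scope without using confocal time.

The crosses are the bottleneck, so spend week one counting gonad arms by DIC and ranking the suppressors while you build a marked version of the starting mutant. Cross that to the strongest lines first, keeping the Wnt mutation homozygous if the males mate. Recover two or three independent suppressed lines from each, since unmapped suppressors are easily lost. Score 50 to 100 L3s or L4s blind for zero, one, two or extra distal tip cells, alongside wild type and the unsuppressed mutant.

Restored cells could still reflect a downstream bypass, so if your mutant disrupts POP-1 asymmetry, image GFP::POP-1 in the Z1 and Z4 daughters of the best three or four. I'd skip POPTOP because L4 brightness comes long after the L1 decision and can reflect either restored signaling or failed POP-1 export. That varies with tissue and stage, so check its response to lit-1 RNAi if you do use it. Seam counts are useful for asking whether suppression extends beyond the gonad, provided your mutant has a seam defect.

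Freeze all 18 now and sequence the parent with your finalists. Get a quote for the whole set too, as it may cost less than the weeks of crossing.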